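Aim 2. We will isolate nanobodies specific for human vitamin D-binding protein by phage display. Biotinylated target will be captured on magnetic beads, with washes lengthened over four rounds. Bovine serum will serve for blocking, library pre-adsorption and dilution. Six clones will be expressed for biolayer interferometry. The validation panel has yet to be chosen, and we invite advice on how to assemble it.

Review: The blocker here is a complex mixture that includes a member of the target's own family. Such proteins are easily left off a panel, because pre-adsorption is assumed to have dealt with them. Yet clones recognising a shared surface can persist, perhaps because that surface is hidden in the mixture.

Vitamin D-binding protein belongs to the albumin family, and serum is rich in albumin. Omitting it could let you call a cross-reactive nanobody specific. This is only a suspicion for your system, drawn from limited evidence that lysozyme binders panned in milk can bind its homologue α-lactalbumin equally well.

Please treat depletion as unverified, and make purified bovine vitamin D-binding protein, the target's closest relative in that serum, the first control and bovine serum albumin the second. Compare serum-only and target-coated wells by phage ELISA after each round, since high background would make this more pressing. Titrate both relatives and the target alike, starting with twofold steps from 0.08 to 10 µM and extending downward if they saturate. Albumin cannot double as your unrelated control, so add transferrin at the top concentration. For each clone, report Kd(relative)/Kd(target) for both relatives from the same orientation and fitting model.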